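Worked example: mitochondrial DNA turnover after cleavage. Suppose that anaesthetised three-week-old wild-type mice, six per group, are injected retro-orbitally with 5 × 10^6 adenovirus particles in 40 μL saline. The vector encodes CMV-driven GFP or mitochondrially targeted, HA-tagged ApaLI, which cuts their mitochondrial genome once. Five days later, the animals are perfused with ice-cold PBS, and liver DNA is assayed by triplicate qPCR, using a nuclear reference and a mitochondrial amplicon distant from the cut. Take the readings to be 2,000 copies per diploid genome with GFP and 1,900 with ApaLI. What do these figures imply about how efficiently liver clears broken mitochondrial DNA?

We have a fall of 100 copies in 2,000, or 5%. Because our amplicon lies away from the cut, it counts both intact genomes and broken ones that retain that stretch. It is tempting to say that the liver has left nearly all its broken DNA in place, but that requires most of the genomes to have been cut.

So let's compare the dose with the target. A three-week-old mouse has roughly half a gram of liver, containing something like 5 × 10^7 hepatocytes. We injected 5 × 10^6 particles, or about one per ten hepatocytes. Even if every particle reached a different hepatocyte and eliminated all its mitochondrial DNA, we would lose only around 10%. In practice, only a small fraction of particles are infectious, and Kupffer cells capture much of a small intravenous dose. We would expect well under 1% of hepatocytes to express ApaLI. Broad liver transduction takes roughly 10^10 to 10^11 particles, thousands of times more than we gave.

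Could rapid clearance followed by replication also hide a loss by day five? It could in cells that kept some intact templates, and that would matter at an effective dose. Here, the untransduced majority swamps whatever those few cells do. Instant clearance and no clearance both predict about 2,000 copies, and a 5% difference is only about 0.07 of a PCR cycle, well within ordinary variation.

These figures therefore tell us essentially nothing about clearance efficiency, and the likeliest reading is that hardly any of the liver's mitochondrial DNA was cut. We should check the titre and its units, repeat at a dose that transduces most hepatocytes, and confirm this by HA and GFP staining. We can then sample from the first day onwards, using a Southern blot or pairing the distant amplicon with one spanning the site, to follow cutting and disappearance separately.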